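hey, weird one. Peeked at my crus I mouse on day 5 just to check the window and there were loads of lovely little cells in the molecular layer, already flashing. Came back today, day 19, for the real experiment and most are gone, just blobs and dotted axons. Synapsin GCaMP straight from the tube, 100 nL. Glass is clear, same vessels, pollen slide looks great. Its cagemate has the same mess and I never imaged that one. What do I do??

My best bet is toxicity from too much virus. Near a concentrated synapsin AAV injection, stellate and basket cells can be bright by day 4, then bead and die within a week or two, so day 19 was probably too late. The unimaged cagemate rules out your laser, and the clear window and good pollen slide argue against optics. Those cells won't come back, so I'd start new mice.

1. Check the tube's titre. Stocks are often around 10¹³ vg/mL, and I'd aim nearer 10¹². Try 1:10 and 1:30, freshly diluted in sterile PBS, in two mice each, keeping 100 nL and injecting over about five minutes.
2. Your virus's timing needs checking, so look briefly every two to three days from day 3 with identical settings. Dim labelling on day 5 is fine. Choose the lowest dose that gives responsive cells with dark nuclei and stable numbers, and finish experiments two to three days before beading typically starts.
3. If you stay with neat virus, train before injecting and image around days 4 to 5. Mannitol (15%, 30 mL/kg intraperitoneally, 15 minutes before the virus) may extend that to about day 10.
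4. Perfuse the current pair and stain for GFP, parvalbumin and Iba1, with DAPI. Interneuron loss across the labelled area supports toxicity, while damage confined to the track suggests injection injury. Don't rely on NeuN, since these interneurons normally lack it.
5. If diluted virus still kills cells, or inflammation spreads well beyond the label, suspect the prep and try another lot. For long experiments, consider a transgenic GCaMP line.

If other mice have already had the neat virus, check them now and record any intact fields. Look again three days later, and flag the data if those cells have deteriorated.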